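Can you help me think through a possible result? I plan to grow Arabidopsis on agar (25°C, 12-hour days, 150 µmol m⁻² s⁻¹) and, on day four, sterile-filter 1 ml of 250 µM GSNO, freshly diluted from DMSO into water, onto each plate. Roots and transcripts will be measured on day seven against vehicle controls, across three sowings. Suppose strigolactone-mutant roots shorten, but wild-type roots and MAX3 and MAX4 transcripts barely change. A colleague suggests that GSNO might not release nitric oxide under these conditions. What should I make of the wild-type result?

The colleague's suggestion depends on GSNO staying essentially intact on the plates. Its sulfur–nitrogen bond is cleaved by light, and trace copper and reductants also promote nitric oxide release. GSNO can additionally pass its nitroso group directly to protein thiols. A freshly diluted solution spending three days at 25°C on illuminated agar, in contact with living roots, has ample opportunity to react, so failure to release nitric oxide is unlikely. The shorter mutant roots, measured against vehicle, also show that the treatment delivered something biologically active. That alone does not prove nitric oxide was responsible, since glutathione products and nitrite also form, but it fits the chemistry, and the wild type received the same treatment.

Dose and timing set a more realistic limit. One millilitre supplies 250 nmol, which would fall to roughly 10 µM if spread through a typical 25 ml plate, while also decomposing. The seedlings therefore receive a fading pulse. Root length accumulates growth over all three days and would record a substantial inhibition, as it does in the mutants. Transcripts are a snapshot, so an early change in MAX3 or MAX4 could have subsided by day seven. This limits claims about the first few hours without undermining the day-seven measurement.

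The wild-type result is best read as a real lack of much response to this GSNO treatment. Wild-type roots tolerate an exposure that inhibits the strigolactone mutants, consistent with an intact strigolactone pathway reducing sensitivity to GSNO, and MAX3 and MAX4 show no appreciable change three days after dosing. There is no good reason to blame an inactive donor. Earlier sampling would be needed only to ask whether those genes respond transiently.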